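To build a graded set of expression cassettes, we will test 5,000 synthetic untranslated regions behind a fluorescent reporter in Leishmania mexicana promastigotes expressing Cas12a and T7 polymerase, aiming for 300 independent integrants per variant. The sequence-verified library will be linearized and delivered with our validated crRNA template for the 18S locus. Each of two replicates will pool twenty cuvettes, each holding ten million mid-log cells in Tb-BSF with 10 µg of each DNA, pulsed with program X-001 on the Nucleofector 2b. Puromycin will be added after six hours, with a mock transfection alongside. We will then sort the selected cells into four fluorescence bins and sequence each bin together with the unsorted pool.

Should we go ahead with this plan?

Your coverage target requires 1.5 million independent integrants from 200 million cells per replicate, or 0.75% of the starting cells. That is far beyond conventional Leishmania integration, but plausible with efficient Cas12a cutting. A validated crRNA does not establish that yield, however, and a dense selected culture would look the same after a severe bottleneck.

Some other worries seem manageable. Six hours is a reasonable recovery before puromycin, and the mock will show whether selection works. Variants could affect growth or processing of the resistance transcript, but the unsorted pool will reveal depleted ones. T7 polymerase should only drive the reporter if the cassette has a T7 promoter, which would be common to all variants.

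The less visible risk comes from the target. The 18S sequence is repeated, so the guide that makes integration efficient also opens several sites in one cell, while 10 µg of library supplies many different donors to repair them. A cell could acquire two or more variants, and puromycin might even favour it. Its fluorescence would then be credited to every variant it carries, making weak elements look stronger and compressing the graded series you want. Both replicates would share this distortion, and sequencing the unsorted pool would not expose it. I do not know how often it will happen. Occasional doubles would largely average out across 300 integrants, whereas frequent ones would blur the ranking.

I would hold the forty cuvettes until you have run one with the real library under these exact conditions. Plate dilutions under selection straight after recovery to count independent integrants, then amplify and sequence the variant region from about thirty clones, looking for mixtures. If you obtain roughly 75,000 integrants per cuvette and nearly all clones carry one variant, proceed unchanged. Otherwise, reduce the donor DNA until mixtures are rare and set the cuvette number from the yield at that dose.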